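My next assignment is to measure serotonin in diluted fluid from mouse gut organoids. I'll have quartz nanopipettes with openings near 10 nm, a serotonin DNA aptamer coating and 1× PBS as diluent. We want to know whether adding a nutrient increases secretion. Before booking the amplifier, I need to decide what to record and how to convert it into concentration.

I'm tempted by the larger current at negative bias, but in PBS the response lies on the smaller, pipette-positive branch. Serotonin pushes that current up. Dopamine pushes its own sensor's down, so their shared charge is no guide.

Organoid fluid goes beyond those conditions. I'll therefore sweep from −0.5 to +0.5 V in repeated blanks and standards made in equally diluted medium, checking direction, drift and a scrambled control. Flatness at negative bias won't disqualify a tip. My first calibration will use the change from blank, divided by blank current, at +0.5 V.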